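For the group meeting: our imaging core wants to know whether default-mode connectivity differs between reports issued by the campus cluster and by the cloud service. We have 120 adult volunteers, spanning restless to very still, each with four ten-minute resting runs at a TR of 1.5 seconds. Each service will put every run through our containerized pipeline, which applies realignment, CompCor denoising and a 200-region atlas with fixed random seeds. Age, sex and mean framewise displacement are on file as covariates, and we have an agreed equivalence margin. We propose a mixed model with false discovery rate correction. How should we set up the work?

Since both services process the same runs, every scan is its own control. Age, sex and head motion are identical within each pair, so they cannot confound the comparison. Four runs from one volunteer are correlated, but treating the volunteer as the independent unit deals with that.

Could the pipeline itself create a difference? The container fixes the software while still using the host's processor, so rounding may vary. Realignment is iterative and could carry that into slightly different motion estimates, perhaps more so in restless people. CompCor might then select slightly different components, although a simple sign flip would leave the regression unchanged. These would be real differences between the services, which is what we want to measure, and our range of volunteers gives them a chance to appear. CompCor may also remove some neural signal, and the atlas averages away local discrepancies, but both belong to the report the core actually issues. Fixed seeds stop random variation from posing as a platform effect. We expect very close agreement, though we can't assume it.

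That expectation matters for the statistics. Pairing removes so much variance that a trivial but consistent offset could survive false discovery rate correction. Conversely, finding nothing significant would not establish equivalence. If the outputs are identical, the mixed model has no residual variation between services to estimate and may simply fail to fit.

We'll therefore process all 480 runs on both services as proposed, and let the agreed margin decide the question. For each reported default-mode measure, we'll take cloud minus cluster for every run, fit an intercept with a random effect for volunteer, and declare equivalence if the 90% confidence interval lies inside the margin. We'll show the spread of those differences alongside it, and if they are all zero, we'll just report that the outputs match.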